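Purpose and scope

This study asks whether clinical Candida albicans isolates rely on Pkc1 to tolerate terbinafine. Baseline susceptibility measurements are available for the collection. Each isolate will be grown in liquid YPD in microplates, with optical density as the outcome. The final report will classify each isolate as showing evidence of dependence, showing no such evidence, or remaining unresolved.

**Reagent.** Staurosporine will serve as the Pkc1 inhibitor. The more selective cercosporamide is excluded because it can produce false negatives with terbinafine and reportedly protects hypersensitive mutants, despite working with other ergosterol-pathway drugs. Since direct evidence is scant, compatibility will be verified for this pairing and any added later.

**Procedure.** Each isolate will receive the highest staurosporine dose that maintains about 90% growth in a twofold titration from approximately 5 to 1,000 ng/mL. Terbinafine gradients, extending to concentrations causing under 50% inhibition, will be incubated with and without it at 30°C for 48 hours. Blank-corrected OD600 will be divided by the corresponding antifungal-free value. The endpoint is MIC80, the lowest concentration reducing growth by 80%.

**Classification.** A consistent MIC80 decrease will count as evidence of dependence, subject to genetic confirmation because staurosporine is nonselective. An isolate will be scored negative only if the inhibitor enhances micafungin and does not improve growth at inhibitory terbinafine concentrations. Antagonism, or rescue of an available hypersensitive strain, will leave the result unresolved until another inhibitor is tested.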